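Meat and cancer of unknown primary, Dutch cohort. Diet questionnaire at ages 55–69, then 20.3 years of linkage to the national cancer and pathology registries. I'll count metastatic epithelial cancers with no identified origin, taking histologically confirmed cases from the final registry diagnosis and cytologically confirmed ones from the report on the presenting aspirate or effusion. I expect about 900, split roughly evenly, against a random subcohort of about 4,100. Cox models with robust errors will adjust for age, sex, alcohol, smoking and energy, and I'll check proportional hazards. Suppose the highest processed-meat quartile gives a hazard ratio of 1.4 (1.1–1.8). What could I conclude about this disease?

Your two case groups are defined at different points in the diagnostic process. A final registry diagnosis means the origin remained unknown after whatever investigation was done. A report on the presenting aspirate or effusion usually comes before that investigation. Smearing and fixation preserve cells but provide little tissue architecture, and alcohol fixation can weaken some immunostains, so "metastatic adenocarcinoma, origin undetermined" is an ordinary first report. Imaging, endoscopy or biopsy then often finds a lung, ovarian, pancreatic, gastric or colorectal primary. Your rule keeps those patients as cases.

This could affect much of the cytology group, which is half your total, and the error is not necessarily neutral. Processed meat is associated with colorectal and probably gastric cancer, while lung cancers bring residual confounding by smoking. As a rough illustration, hazard ratios of 1.0 in the histology half and 2.0 in the cytology half would pool to about 1.4. That is a stronger effect than I would expect from those cancers, so partial distortion is likelier than a wholly spurious result. Unrelated primaries could also dilute a real association. Covariate adjustment and robust errors repair neither problem.

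Patients diagnosed by cytology alone may also be frailer and less thoroughly investigated. That matters less, because if their origin is never found they still meet the usual registry definition.

As planned, you could conclude only that high intake is associated with a mixture of true unknown-primary cancer and metastatic cancers whose origin was unclear at first sampling. You could not assign the 1.4 to cancer of unknown primary itself. Link the cytology cases to their final registry diagnoses, remove those with a primary identified during the work-up from the case group, and refit, showing the histology-only estimate alongside. Expect fewer than 900 cases and a wider interval. Only that reanalysis will show whether the association survives.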